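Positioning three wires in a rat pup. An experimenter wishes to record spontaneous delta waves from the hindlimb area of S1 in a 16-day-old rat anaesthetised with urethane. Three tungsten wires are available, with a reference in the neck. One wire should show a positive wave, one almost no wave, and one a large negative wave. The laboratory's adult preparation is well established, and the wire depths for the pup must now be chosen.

Aim about 200, 850 and 1,500–1,600 µm below the pia. At days 14–16, delta reverses gradually around 750–900 µm (layers IV–V) and is most negative in layer VI. The adult landmarks, a reversal near 400 µm and a layer V peak, depend on middle-layer synaptic currents that are still immature. Copying them leaves the middle wire in positive territory, and scaling them down worsens the error because layer thickness is already adult-like. The targets are approximate and thinly supported, so confirm them with a linear probe in several pups before fixing the wires.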